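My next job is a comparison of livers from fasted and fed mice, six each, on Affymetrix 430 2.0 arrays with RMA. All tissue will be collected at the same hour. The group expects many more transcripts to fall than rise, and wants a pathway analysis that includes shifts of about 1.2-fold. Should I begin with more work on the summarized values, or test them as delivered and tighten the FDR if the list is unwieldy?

Circadian variation is the obvious hazard in liver, but the shared collection time covers it. Less obvious is that I'll be seeking small differences after an adjustment that makes unequal samples resemble each other. Where real change is mostly in one direction, that adjustment probably transfers some of it to things that never moved, unevenly from weak signals to strong.

Stable genes in fasted liver might therefore look raised in one intensity range and perhaps lowered in another. I can't predict the shape. A stricter FDR wouldn't rescue me, because a reproducible offset earns an excellent p-value, and the pathway analysis could end up grouping genes by abundance. Skew that survives RMA can explain most of a long list of subtle changes, so the values come first.

I'll draw M-versus-A plots for the group means, and for each array against the mean of the middle half of each probe set's values. I'm looking for a tilt, arch or S, especially one that significant genes follow.

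If it's there, I'll drop the controls and whittle the log2 matrix to 5,000 probe sets in four equal cuts, each removing those whose ranks vary most over all twelve arrays. I must re-rank after each cut, because regulated genes displace their neighbours' ranks. Then I'll fit a lowess curve per array to this common set, span 0.25, and subtract it throughout. After confirming flatter plots and lower replicate variance, I'll test, mark any hits lost through correction as suspect, and send the corrected list for pathway analysis.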